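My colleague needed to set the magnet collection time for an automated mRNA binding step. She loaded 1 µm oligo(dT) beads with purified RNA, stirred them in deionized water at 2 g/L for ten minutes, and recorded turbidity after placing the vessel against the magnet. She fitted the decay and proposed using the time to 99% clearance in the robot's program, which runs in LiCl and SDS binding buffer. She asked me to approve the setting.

The proposed wait may be too short. Ten minutes in water is ample for RNA-bearing beads to gather into agglomerates, typically 3–6 µm according to concentration, and strong stirring does not prevent it. The robot will have to collect particles of around 1.1 µm, because high-salt buffer with SDS keeps them dispersed. Water only looks like the safe reference if one considers salt screening alone.

Agglomerates travel to the magnet faster. Their formation also reduces turbidity before any mass is removed, so both effects flatter the result.

Please redo the measurement in the robot's buffer. First disperse the beads with a probe, using about 50 kW/m³ for one minute in 0.4 L, and confirm that they still bind RNA. At the highest working concentration, check size immediately and every five minutes under stirring, backed by microscopy. Then time the clearance of verified single beads in the robot's own vessel.

These sizes may not transfer to other bead products or to lysate, so size a real sample before fixing the program.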